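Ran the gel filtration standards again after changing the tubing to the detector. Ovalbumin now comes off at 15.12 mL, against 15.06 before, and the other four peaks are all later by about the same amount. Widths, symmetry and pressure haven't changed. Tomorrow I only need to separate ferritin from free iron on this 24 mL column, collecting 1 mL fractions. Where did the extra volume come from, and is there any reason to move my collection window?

The extra 0.06 mL almost certainly comes from the new tubing, and there's no reason to move your collection window. A slightly longer or wider tube between the column and detector delays every peak by the same volume, which is just what you see. For scale, 60 µL is about 30 cm of 0.5 mm bore tubing, or about 14 cm of 0.75 mm. Unchanged widths, symmetry and pressure indicate that the column and new connections are fine.

The shift is only 6% of one fraction, whereas ferritin and free iron should be many millilitres apart. Ferritin comes off early, well ahead of ovalbumin, and small soluble iron species come off near the total liquid volume, at roughly 20 mL.

For tomorrow's run, I'd do the following:

- Keep your usual window and 1 mL fractions, collecting one extra on either side of the ferritin peak so that you can choose what to pool afterwards.
- Spin the sample first to remove any precipitated iron, and load about 0.5 mL or less to keep the peak compact.
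- Pool by the 280 nm trace. Iron-loaded ferritin also absorbs at around 420 nm and looks amber when concentrated enough, which gives you a handy check on the tubes.

If you later use the column to estimate molecular masses, use today's standards for the calibration, since they match the current plumbing.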